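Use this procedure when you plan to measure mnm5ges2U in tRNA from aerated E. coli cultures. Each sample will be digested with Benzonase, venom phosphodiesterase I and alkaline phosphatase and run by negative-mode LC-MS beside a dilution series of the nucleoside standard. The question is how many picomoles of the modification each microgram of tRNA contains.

A value read straight from the standard curve would understate the content. Even extensive digestion leaves a few percent as dinucleotide, and an unknown share becomes a +154 Da product, likely during digestion.

1. Monitor m/z 438.207 (free), 592.2 (+154 product, initially ±0.2) and 744.232 (dinucleotide). Include both extras, because a small dinucleotide peak does not prove full recovery.
2. Search one whole full-scan chromatogram. Confirm candidates by isotope pattern, modified-base fragments and absence from an enzyme-only blank, to exclude unrelated ions.
3. Keep ordinary calibration if both extras are negligible. Otherwise, report them as detected or try a total by summing each area divided by its own response factor. Call it semiquantitative if you assume equal responses, since the standard calibrates only the free form.
4. Test any total for constancy across enzyme doses and times. Measure recovery from a known amount of modified oligonucleotide, because spiked nucleoside cannot reveal cleavage losses, and validate another digestion if recovery is poor.
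5. Report free mnm5ges2U as a lower bound, without a fixed correction, until the extras prove negligible or are accounted for.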